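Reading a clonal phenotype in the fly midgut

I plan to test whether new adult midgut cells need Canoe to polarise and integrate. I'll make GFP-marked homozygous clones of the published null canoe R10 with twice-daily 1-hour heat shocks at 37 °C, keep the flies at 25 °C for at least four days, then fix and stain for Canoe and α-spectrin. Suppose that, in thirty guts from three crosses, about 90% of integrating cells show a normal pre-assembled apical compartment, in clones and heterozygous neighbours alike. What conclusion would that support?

With a normal-looking null clone, the first thing to consider is leftover protein. A newly homozygous cell inherits Canoe from its heterozygous mother, and an enteroblast made at that division could differentiate without dividing again. For this to explain your result, though, most scored cells would need to retain a functional amount. At least four days after the last heat shock allows turnover, and divisions in stem cell clones add dilution. Your Canoe stain also checks this directly. Look for loss within GFP-positive cells, especially at contacts between two mutant cells, since a heterozygous neighbour can contribute signal at a shared boundary. Normal compartments in multicellular, Canoe-negative clones would make persistence an unlikely explanation.

The second possibility is that scoring integrating cells selects the successful ones, missing mutants that died or stalled earlier. A serious block would leave small clones, accumulated basal cells or few mutant enterocytes reaching the lumen, all visible in these same preparations. Nothing you describe suggests that, and a defect in building the compartment should lower the normal fraction well below that of the neighbours. The shared 10% is best read as staging or scoring background, with α-spectrin providing an outline independent of Canoe.

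With the expected loss of Canoe staining, your result would support the conclusion that new adult midgut cells do not need their own Canoe to polarise and form the pre-assembled apical compartment during integration. Mutant enterocytes that have reached the lumen would extend this to completed integration. Subtle changes in timing or redundancy with other proteins would remain possible, but the straightforward negative conclusion stands.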